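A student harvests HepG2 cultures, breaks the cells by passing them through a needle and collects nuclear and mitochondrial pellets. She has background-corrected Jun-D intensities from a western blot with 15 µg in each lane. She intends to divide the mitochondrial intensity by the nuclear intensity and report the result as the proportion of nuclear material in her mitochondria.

Measure histone H3 for this purpose. At equal loading and within the linear range, a marker's mitochondrial signal is approximately M = fN + R, where f is the proportion of nuclear material, N is the nuclear lane's signal and R comes from protein residing in mitochondria. Thus M/N equals f only when R is negligible. HepG2 mitochondria contain their own Jun-D and c-Jun in unknown amounts, so her ratio overstates f and cannot be corrected. For H3, R is effectively zero. Strong nuclear H3 with essentially none in a long-exposed mitochondrial lane therefore indicates negligible carryover, whatever Jun-D shows.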